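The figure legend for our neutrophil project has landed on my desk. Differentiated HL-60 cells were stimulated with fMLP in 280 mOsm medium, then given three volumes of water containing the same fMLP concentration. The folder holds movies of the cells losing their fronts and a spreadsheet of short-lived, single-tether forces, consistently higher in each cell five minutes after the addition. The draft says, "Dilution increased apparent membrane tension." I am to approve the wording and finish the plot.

Static tether force reports apparent membrane tension, whereas the amount of water added only tells me the osmolarity. That distinction causes trouble when someone assumes that a moderate shock has worked. At 140 mOsm, stimulated HL-60 cells can remain polarized with no detectable change in force. Experience is mixed across labs, so the thing to check is whether force rose in the cells at hand.

Here, three volumes of water brought the medium to 70 mOsm, and the paired forces went up. The lost fronts agree with that reading. Whatever buffering these cells possess was exceeded, and I have no reason to request another dose series.

I will convert each force F using T = F²/(8π²B), with B = 2.7 × 10⁻¹⁹ J, and connect each cell's two values on the plot. Then I will summarize the within-cell changes in the ordinary way. The legend will give the final osmolarity, the five-minute interval and the assumption of constant bending rigidity. The drafted sentence can stay as written.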